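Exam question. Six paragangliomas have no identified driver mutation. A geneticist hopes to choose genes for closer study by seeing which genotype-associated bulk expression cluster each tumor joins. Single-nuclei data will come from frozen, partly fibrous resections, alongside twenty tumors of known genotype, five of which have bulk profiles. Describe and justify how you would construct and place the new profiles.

Model answer. The property sought belongs to one population, but the specimen holds several, and the two assays need not represent them equally. Wherever components differ in local abundance, ease of recovery and signal content, pooling those recovered may fail to reproduce a measurement of the whole. Similarity can then be decided by bystanders.

The bystanders here are fibroblasts and other normal cells. They could place a fibrous tumor among stroma-rich references of another genotype, sending the geneticist after the wrong genes. Distorted composition is the probable explanation for such misplacement, but it is not established.

The primary profile should accordingly be restricted to neoplastic nuclei, although the clusters were defined in whole tissue. Identify these nuclei by markers and inferred copy-number changes, excluding sustentacular cells, and sum their raw counts. Quantile-normalize to the reference's log-scale distribution. For each gene, average the difference between observed and genotype-expected expression across the twenty known tumors, and subtract it from every profile. Center the reference's variable genes consistently, project into its fixed embedding, and read off the neighboring labels.

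Because laboratories disagree about the benefit, repeat this with all nuclei and compare both constructions with the five bulk profiles. Provided that comparison does not favor pooling, choose candidate genes from the neoplastic-only placements.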